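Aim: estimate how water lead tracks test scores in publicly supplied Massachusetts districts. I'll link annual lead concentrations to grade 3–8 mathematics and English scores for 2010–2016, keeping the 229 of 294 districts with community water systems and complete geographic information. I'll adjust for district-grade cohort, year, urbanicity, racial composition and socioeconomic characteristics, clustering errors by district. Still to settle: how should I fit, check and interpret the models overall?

Dropping 65 districts, about 22%, could change average achievement in your sample, but that alone would not bias the slope. Districts without community systems fall outside your target population, and cohort fixed effects absorb stable achievement differences. Those missing geographic information would have to be numerous and have a quite different lead-score relationship to matter, which nothing here suggests.

Exposure measurement deserves more attention. System lead values summarise a few taps and may not be refreshed annually, so noise will probably weaken the association. Check how much real variation remains within cohorts.

Your design is reasonable. Fit mathematics and English separately, using scores standardised by grade and year to accommodate test changes, with district-cohort and year fixed effects, time-varying demographics and district-clustered errors. Your 229 clusters are ample, and unchanging urbanicity will be absorbed. Weight lead by population served where systems share a district. Show estimates before and after adjustment, then check nonlinearity, influential districts, enrolment weighting and lagged exposure, using future lead as a placebo. Report standard deviations of achievement per 5 µg/L with confidence intervals. Interpret these as within-cohort associations in publicly supplied districts, recognising that a small estimate would not exclude harm from earlier childhood exposure.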